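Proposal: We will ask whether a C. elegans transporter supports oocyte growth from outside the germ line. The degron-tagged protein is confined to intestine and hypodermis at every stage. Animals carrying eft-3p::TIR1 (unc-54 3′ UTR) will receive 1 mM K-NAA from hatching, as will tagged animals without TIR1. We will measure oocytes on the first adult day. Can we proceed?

Review: Any effect of auxin itself on oocytes is covered by the treated animals without TIR1. More interesting is the reliance on one driver to define a compartment, since a selector that strays gives its intended tissue undeserved credit. This one can strip tagged proteins from germ cells, probably by weak expression there. Results differ between labs, so for proteins present in both compartments, check germline levels and compare germline-only with single-tissue depletion.

Stray TIR1 matters only where it has something to degrade, and your transporter is never in germ cells. Proceed as written. If depletion gives smaller oocytes than in the controls, report that the transporter supports their growth from the soma.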